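How far can you trust a number learned on something else? People who time reactions in which one DNA strand displaces another have handy rules for speed. Substitute the synthetic analogue PNA as the partner, and those rules are about ten times too optimistic, probably partly because its pairing is harder to undo.

Or take a program taught to trace blood vessels in eye photographs and chick membranes. Shown a broad vessel in fluorescent skin, it may report a web of little branches, possibly because it has not learned such widths.

Each makes the newcomer resemble what it already knows.

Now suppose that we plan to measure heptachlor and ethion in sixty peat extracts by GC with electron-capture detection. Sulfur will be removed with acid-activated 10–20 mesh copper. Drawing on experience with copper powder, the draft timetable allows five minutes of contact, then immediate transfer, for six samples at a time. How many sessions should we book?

Before counting sessions, notice that the time limit comes from a much finer solid. A borrowed rate brings its original material's behaviour along. Powder stands where DNA and the training photographs stood, though the chemistry is unrelated. We are probably overestimating how fast pesticides disappear, and might spend ten sessions hurrying, perhaps leaving sulfur behind.

Coarse, well-rinsed granules don't deserve powder's reputation. In solvent, over 80% of both pesticides survives a whole refrigerated night. Peat needs a pilot, so book that first. Rinse the activated copper three times each with water, methanol and dichloromethane, dose triplicate spiked extracts until fresh granules stay bright, and chill overnight. If recovery holds and GC-MS shows no sulfur, schedule large overnight batches.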